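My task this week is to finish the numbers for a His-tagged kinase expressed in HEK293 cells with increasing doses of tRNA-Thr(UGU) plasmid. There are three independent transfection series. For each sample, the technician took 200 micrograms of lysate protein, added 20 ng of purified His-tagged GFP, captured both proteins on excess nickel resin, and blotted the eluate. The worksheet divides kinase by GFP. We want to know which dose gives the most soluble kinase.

Before accepting the worksheet, I need to ask whether the treatment could change its denominator. That happens when cells make GFP from a co-transfected gene. Extra tRNA-Thr(UGU) can increase its production in HEK293 cells, even from an optimized gene with almost no matching codons, and dividing by it then conceals some of the target's increase.

Our GFP came out of a tube after the cells were lysed. Its amount was set with a pipette, so the tRNA had no opportunity to affect its synthesis. Its band reports recovery through capture, elution and blotting, which is the variation I want removed. Every capture also began with the same mass of lysate protein. The worksheet's ratio is right, and I will use it.

1. I will select exposures in which both bands fall within the linear range, then subtract local background.
2. I will look over the lanes for ordinary technical failures, such as transfer bubbles or a lost eluate, and record any exclusions.
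3. I will calculate Q = kinase signal/GFP signal for each sample. This is proportional to soluble kinase per 200 micrograms of lysate protein, corrected for shared handling losses.
4. Within each series, I will calculate fold change = Q(dose)/Q(0), using that series' own sample without added tRNA.
5. I will plot the three series individually and add their geometric mean. The spike cannot account for transfection efficiency, so the independent repeats will show how much that and other culture differences matter.
6. I will recommend the dose with the highest consistent yield, choosing the lower dose if the top two are indistinguishable.

The figure legend will say that equal protein inputs received purified GFP as a recovery standard. I will label the axis as relative soluble kinase yield, which answers the question I was given using the blots we already have.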